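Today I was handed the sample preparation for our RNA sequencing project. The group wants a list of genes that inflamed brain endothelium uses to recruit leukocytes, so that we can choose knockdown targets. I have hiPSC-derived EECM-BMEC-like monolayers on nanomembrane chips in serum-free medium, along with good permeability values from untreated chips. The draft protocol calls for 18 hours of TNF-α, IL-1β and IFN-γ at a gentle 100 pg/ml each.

I should titrate the mixture and establish coverage before collecting any RNA. Although 100 pg/ml sounds gentle beside customary ng/ml doses, it can cause cell loss in this system. I would be sequencing injured survivors and might choose damage-response genes as targets. Once the cells are lysed, I cannot go back and look for holes.

I will expose spare chips apically to 0, 1, 10, 25, 50 and 100 pg/ml of each cytokine, keeping our medium and timing. First I will scan each entire membrane live by phase contrast, noting whether gaps exceed one cell. Next comes a one-hour lucifer yellow assay, since a continuous-looking sheet may still leak. Finally I will count nuclei and compare ICAM-1 with same-day controls. Chips too damaged to assay stay in my records.

My likely choice is 10 pg/ml, where I expect activation with little leak. Around 25 pg/ml, most barriers will probably fail. Those expectations rest on one line and one platform, so our own pilot decides which condition gets sequenced.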